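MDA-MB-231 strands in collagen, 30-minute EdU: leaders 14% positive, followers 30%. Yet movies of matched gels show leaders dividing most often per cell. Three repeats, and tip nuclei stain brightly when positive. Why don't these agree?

They measure different things: EdU reports the fraction in S phase, while movies count divisions. Bright tip nuclei argue against poor labeling. I'd consider, in order:

1. Cells change position. Leaders swap in this line, and cells can replicate as followers, drift forward in G2, then divide as leaders, so EdU underestimates tip divisions. This may not hold in every system, so backtrack dividing leaders 10 hours, looking for net movement toward the tip in the last four or so.
2. Follower divisions are being missed in crowded strands. Recount with a nuclear label, as divisions per cell-hour in each position.
3. Leaders have a shorter S phase, though it would need to be less than half as long. Sequential EdU and BrdU pulses would test this.

Start with your existing movies, averaging about a hundred tracks, since random motion dominates each one. If they're ambiguous, pulse EdU and fix after 0, 4 and 8 hours. Labeled leaders accumulating faster than labeled followers would support swapping, as would a G2/S ratio (cytoplasmic cyclin B1 over EdU) that rises tipward.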